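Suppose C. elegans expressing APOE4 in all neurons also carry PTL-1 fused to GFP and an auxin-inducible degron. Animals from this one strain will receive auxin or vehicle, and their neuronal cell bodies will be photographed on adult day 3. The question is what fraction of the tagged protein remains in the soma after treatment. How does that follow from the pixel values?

Measure background-subtracted, summed soma fluorescence at identical, unsaturated settings. Each fluorescent fusion molecule contributes light, so the signal is approximately F = kN, where N counts molecules and k reflects the optics. With k shared, the fraction remaining is mean F with auxin divided by mean F with vehicle.

Brightness misleads when it stands in for HSN health, since ptl-1 deletion dims a reporter without increasing internal hatching. That question calls for axon paths checked against hatching. Here, GFP is attached to the very protein being quantified, so report the intensity ratio.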